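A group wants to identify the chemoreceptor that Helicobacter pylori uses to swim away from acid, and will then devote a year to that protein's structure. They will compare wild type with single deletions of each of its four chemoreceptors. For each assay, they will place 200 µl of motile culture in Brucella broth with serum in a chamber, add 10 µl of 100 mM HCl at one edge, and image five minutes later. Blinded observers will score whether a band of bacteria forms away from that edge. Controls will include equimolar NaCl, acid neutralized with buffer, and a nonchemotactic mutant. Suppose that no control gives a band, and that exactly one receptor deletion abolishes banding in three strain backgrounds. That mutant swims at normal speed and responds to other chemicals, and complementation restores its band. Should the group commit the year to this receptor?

A band of bacteria near acid could form without any steering, because acid can immobilize cells or precipitate serum proteins that trap them. The nonchemotactic mutant would suffer both effects and gives no band, so passive accumulation is unlikely. The salt and neutralized acid controls exclude chloride and the disturbance of pipetting. Normal swimming and intact responses to other chemicals argue against a generally broken signaling system, while complementation and three backgrounds dispose of a stray mutation. The receptor is convincingly required for this band.

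What are the cells responding to when they form it? The addition amounts to nearly 5 mM HCl if fully mixed, and much more at the edge. It enters a mixture of peptides, serum proteins and metabolizing bacteria, which then has five minutes to react. Acid can change the charge of nutrients, release bound compounds, and alter what cells consume or secrete, including through urease activity. Any of these could create a second chemical gradient. Neither salt nor neutralized acid would produce it, since neither lowers the pH.

That possibility survives every control. A receptor for the secondary signal would be necessary for banding in all three strains, and complementation would restore the band. Meanwhile, if two other receptors each sufficed to sense acid, neither single deletion would reveal them. Even the mutant might still flee acid within seconds, yet fail to gather into a band visible at five minutes. The group could then solve a good structure and search it for a pH-sensing mechanism that lies elsewhere.

The candidate may well be correct, but these data cannot distinguish the two explanations, and a few weeks of testing is cheap beside a year. The commitment should wait for one experiment, tracking washed wild-type, deleted and complemented cells during their first seconds in a measured pH gradient in simple defined medium. Loss and rescue of avoidance there would justify the structural work, whereas continued avoidance by the mutant would send the search toward combined deletions.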